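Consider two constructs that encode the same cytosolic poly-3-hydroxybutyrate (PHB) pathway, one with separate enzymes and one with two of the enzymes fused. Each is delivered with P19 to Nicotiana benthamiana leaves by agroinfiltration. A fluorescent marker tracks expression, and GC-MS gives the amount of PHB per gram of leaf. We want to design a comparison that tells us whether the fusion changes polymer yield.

Let E(t) be the amount of active enzyme and k the production rate per unit of enzyme. In a simple model with steady substrate supply and no polymer loss, the content at harvest time T is

P(T) = k × (area under E(t) from 0 to T).

The marker roughly follows the height of the expression curve, which peaks around days 3–5. PHB follows its area, which is still growing at that peak. Since cytosolic production is slow, P can then lie below the detection limit for both constructs, concealing any difference.

We can enlarge the area by waiting and by renewing expression as it fades. Therefore, infiltrate on day 0, re-infiltrate the same marked patches on day 5 with identical fresh mixtures, and harvest on day 13. Treat pathway-free controls alike, and require the unfused reference to exceed them and the quantification limit.

The equation also shows that polymer can outlast detectable enzyme, and that greater stability can raise yield. These dates come from practice and are not a calculated optimum, so pilot any shortcut.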